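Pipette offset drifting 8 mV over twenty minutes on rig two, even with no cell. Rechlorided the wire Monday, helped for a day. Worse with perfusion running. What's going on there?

It's most likely an unstable Ag/AgCl electrode, and the perfusion dependence points to the bath reference. Flow and changing fluid level disturb a patchy chloride coat or wet exposed silver. If Monday's wire was the pipette wire, the reference is the obvious one left. If it was the bath wire, the coating isn't lasting. Fit a fresh Ag/AgCl pellet, keep its solder joint dry, and connect it through a bridge of 2 to 3% agar in 3 M KCl, placed near the outflow.

Next is a scratched pipette wire, which would also explain a fix that lasts one day, since unpolished glass scrapes the coat off at every pipette change. Sand it clean, rinse with ethanol, and leave it in bleach for 20 to 30 minutes until evenly dark. Fire-polish the back ends of your capillaries, and fill them only enough to cover the chlorided tip. Clean and dry the holder too.

The third candidate is a second path to ground through a leak, salt crust or the suction line. Look under the chamber, wash off any salt with distilled water, dry it, and break the fluid columns with drip chambers. If you use an inline heater, try switching it off, since these electrodes are temperature sensitive.

To tell them apart, run the model cell for twenty minutes first. Drift there implicates the headstage or amplifier, though I'd expect it to be flat. Then record an open pipette at zero current for ten minutes with flow off and ten with it on. Repeat with the reference from a good rig, then with its holder and wire. Whichever swap cures it is your answer. If neither does and the drift still follows flow, chase the leak.

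Aim for no more than 1 to 2 mV over twenty minutes. Until then, note the offset after each cell, and treat recent voltage dependence measurements from this rig cautiously, since 8 mV could pass for a real shift.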